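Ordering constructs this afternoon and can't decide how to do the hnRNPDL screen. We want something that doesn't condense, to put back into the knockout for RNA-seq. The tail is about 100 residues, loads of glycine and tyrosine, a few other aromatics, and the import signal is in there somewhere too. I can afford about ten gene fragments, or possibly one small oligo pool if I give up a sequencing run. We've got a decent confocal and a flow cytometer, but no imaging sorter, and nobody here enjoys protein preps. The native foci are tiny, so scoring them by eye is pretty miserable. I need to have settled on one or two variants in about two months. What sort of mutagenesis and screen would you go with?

I'd buy the ten fragments, make a graded tyrosine series, and score it by automated confocal imaging. Tyrosines are the likeliest drivers, and without an imaging sorter a pool would cost you a sequencing run and still lack a dependable readout.

Before ordering, mark the PY-NLS near the C terminus and leave the whole signal untouched, including its tyrosine and upstream hydrophobic or basic stretch. Check your isoform too, because the longest has an arginine-rich N-terminal region that also promotes condensation. Assuming you can clone wild type from cDNA, I'd order these:

- Five change roughly a quarter, half or three quarters of the remaining tyrosines to serine, with two evenly spread patterns at each of the higher levels.
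- One changes all tyrosines outside the signal, and another changes all aromatics outside it, as a fallback if tyrosine changes aren't enough.
- One changes only the other aromatics outside the signal, to check whether they have a separate job.
- One deletes the tyrosine-rich segment encoded by exon 6, mimicking the natural short isoform that condenses poorly.
- One is the all-tyrosine mutant with an added SV40 NLS, in case import suffers. If you use it, add the same NLS to wild type.

Keep the glycines, and vary the codons so the repeats don't fail synthesis.

Put them in a dox-inducible vector with monomeric GFP and screen in the knockout, where endogenous protein can't recruit mutants into foci. Image a few hundred nuclei each at fixed settings. In CellProfiler, plot nuclear intensity variation (standard deviation over mean, excluding nucleoli) against mean intensity, which avoids counting tiny foci. Try wild type against the strongest mutant first. If they barely separate, raise expression or use a Cry2 optoDroplet fusion to rank variants, then confirm without Cry2.

Allow three weeks for cloning, two for screening and three for stable pools, using flow and a western to match endogenous expression. Take forward the least mutated variant that stays diffuse and nuclear, plus one with a different pattern. Keep the rarer aromatics if you can, since they may support splicing independently of condensation, as TDP43's tail tryptophans do. That may not hold for hnRNPDL, so check the mutant lacking only those by RT-PCR on a known target. Expression or splicing changes shared by both chosen variants are more convincing, though I'd check RNA binding before attributing them to condensation.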